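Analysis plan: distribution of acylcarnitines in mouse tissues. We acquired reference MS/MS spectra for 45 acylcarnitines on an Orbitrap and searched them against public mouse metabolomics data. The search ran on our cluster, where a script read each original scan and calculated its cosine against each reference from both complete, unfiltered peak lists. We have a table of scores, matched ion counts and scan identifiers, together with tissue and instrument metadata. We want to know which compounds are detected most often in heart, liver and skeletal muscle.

We will filter on the reported cosine and count directly. Repository hits need rescoring when a fast indexed search has compared simplified spectra, because discarded peaks can no longer count against a match. Our script used every peak in the original scans, so recalculating would return the scores we already have.

1. We will retain hits with a cosine above 0.7 and at least three matched ions. We will inspect borderline mirror plots to adjust these cutoffs and review sparse spectra manually.
2. We will search our references against established libraries at the same thresholds, excluding putative entries. The fraction of retained hits whose query also matches an isomer or a different structure will be reported as a lower bound on ambiguity.
3. We will join the metadata, count each sample once per compound, and plot detection frequency by tissue.
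4. We will check whether tissue differences follow instrument type.

All matches will be described as putative, and a missing match will not be read as absence. Central findings will be confirmed against standards run under identical conditions.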